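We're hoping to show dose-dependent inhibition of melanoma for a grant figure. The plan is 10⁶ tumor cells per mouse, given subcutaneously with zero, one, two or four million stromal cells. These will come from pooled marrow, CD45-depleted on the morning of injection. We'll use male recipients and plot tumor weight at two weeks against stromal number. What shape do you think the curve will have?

Notice that your series starts high and only climbs. Any such series leaves a gap between zero and its first dose, and if a response peaks in that gap, the plotted line will pass straight over it.

For you, the gap covers everything below one stromal cell per tumor cell. You may get a shallow dip at one million and a return to control weights at two million. I can't predict four million. It would be easy to call the dip noise and the cells inert, yet a hundred thousand of them can inhibit growth clearly. Why adding more can weaken the effect is unknown, and the picture across labs is mixed, so treat that shape as something to test.

Replace the four-million group with one receiving 10⁵ stromal cells, and make that your principal comparison with the controls. Keep the tumor inoculum unchanged and use about twelve mice per dose. If you can afford another group, add 3 × 10⁴, since the optimum could be lower still. Reproduce the best dose in a separate experiment before it goes into the grant.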